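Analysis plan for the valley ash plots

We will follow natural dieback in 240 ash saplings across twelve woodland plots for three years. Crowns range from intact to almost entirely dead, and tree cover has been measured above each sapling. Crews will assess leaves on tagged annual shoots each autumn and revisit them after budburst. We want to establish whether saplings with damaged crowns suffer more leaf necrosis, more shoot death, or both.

The main analysis will use ordinary shoots only. On saplings with largely dead crowns, the handiest living shoots are often vigorous collar sprouts. These can show little necrosis or mortality despite their many leaves and susceptible hosts, so including them could make our worst trees appear healthy. With sprout fraction f, pooled mortality equals (1 − f) × ordinary mortality + f × sprout mortality.

1. We will tag the terminal shoots of two reachable branches per sapling, recording shoot origin and crown dieback.
2. Each September, we will count total leaves, necrotic leaves and leaf scars.
3. Each spring, we will record survival. Shoots killed by girdling below the annual growth will be coded as missing, because their own leaves may not have been the source.
4. Dead shoots will be replaced with ordinary branch shoots, and dead saplings with symptomatic ones, to prevent drift toward sprouts or tolerant trees.
5. Shoots exceeding 20 leaves will be analysed separately or, if rare, excluded and reported. Support for this boundary is thin, so we will plot both outcomes against leaf count and origin within plots and years. We will not assume that weak sprouts behave like vigorous ones.
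6. We will fit linked binomial models with tree and plot-by-year random effects. Logit(necrosis probability) will depend on crown status and tree cover. Logit(mortality probability) will depend on those variables plus necrosis probability and defoliation.
7. We will refit with vigorous shoots restored and report the change. If none of n sprouts dies, the upper 95% mortality limit will be about 3/n, or higher with clustering.

For ordinary shoots only, we expect similar necrosis across crown classes but roughly fourfold odds of death on trees with dieback. These scores describe damage. Assessing inoculum production would require overwintering fallen rachises, incubating them moist and scoring apothecia.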